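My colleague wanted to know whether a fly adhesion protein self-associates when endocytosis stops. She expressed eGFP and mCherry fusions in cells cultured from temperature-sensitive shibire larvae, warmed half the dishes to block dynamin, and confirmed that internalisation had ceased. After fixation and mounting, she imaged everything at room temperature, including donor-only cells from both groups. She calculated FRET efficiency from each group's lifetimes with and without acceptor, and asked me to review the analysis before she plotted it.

The block here comes from warming a mutant dynamin, so no inhibitor was added to the dishes. That settles the main concern with lifetime measurements made after stopping endocytosis.

The concern applies when cells receive a fluorescent compound such as dynasore. It can stay through fixation and washing, disperse in the mounting medium, and contribute short-lived emission that looks like donor quenching. Even a reference given the same drug is then unreliable, since dim and bright cells contain different proportions of drug light. Such an experiment calls for drug blanks beforehand and, ideally, an acceptor anisotropy check.

A temperature shift introduces no such compound. She also imaged both groups at one temperature, and her donor-only cells shared the handling of the cells they serve as references for.

Her analysis is therefore appropriate. She should keep E = 1 − τDA/τD, taking τDA from cells with both fusions and τD from the corresponding donor-only cells. She can go ahead and plot the efficiencies for warmed and unwarmed dishes, showing the variation between independent cultures.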